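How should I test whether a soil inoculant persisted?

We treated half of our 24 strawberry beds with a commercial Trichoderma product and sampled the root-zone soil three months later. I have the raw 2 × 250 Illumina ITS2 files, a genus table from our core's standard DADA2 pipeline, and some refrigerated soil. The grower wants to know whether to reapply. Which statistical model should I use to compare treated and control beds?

Your target is Trichoderma, and your table came from a standard pipeline. Forward ITS2 reads from this genus can plunge in quality about halfway through. The usual truncQ=2 barely trims them, so they are discarded at filtering or merging. You could conclude that the product died out in beds where it is the commonest fungus, and no model can restore those reads. Rebuild the table first.

1. Starting from the raw files, clip primers and read-through. Examine both quality profiles bed by bed. A drop confined to treated beds is suggestive, although a scarce population may not show.
2. Before any filtering, apply paired-end Trimmomatic with SLIDINGWINDOW:5:20 to treated and control beds alike, retaining complete pairs. This does the rescuing, by ending each read where a five-base average first falls under Q20. A looser maxEE would keep the tails that spoil merging.
3. Call filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50. Relearn the errors, denoise, merge and classify.
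4. Follow each bed's retention from raw to merged pairs, and check whether heavy losses track treatment.
5. Against an otherwise identical untrimmed run, compute log2(trimmed share / untrimmed share) per genus and bed. Note newly found genera separately, and compare counts, since shares shift together.
6. Check long amplicons. Mates must jointly cover the amplicon plus 12 bases. Where they no longer do, soften the trimming, concatenate or use forward reads only.
7. Plate your soil and sequence a mock containing the product strain, expecting approximate proportions. This matters because support for the settings comes from ant gardens and simple mocks, and they may not be ideal for soil.

Then compare Trichoderma reads out of total reads using beta-binomial regression, with treatment as the predictor and beds as replicates. Controls provide the native background, since ITS2 cannot single out the commercial strain.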